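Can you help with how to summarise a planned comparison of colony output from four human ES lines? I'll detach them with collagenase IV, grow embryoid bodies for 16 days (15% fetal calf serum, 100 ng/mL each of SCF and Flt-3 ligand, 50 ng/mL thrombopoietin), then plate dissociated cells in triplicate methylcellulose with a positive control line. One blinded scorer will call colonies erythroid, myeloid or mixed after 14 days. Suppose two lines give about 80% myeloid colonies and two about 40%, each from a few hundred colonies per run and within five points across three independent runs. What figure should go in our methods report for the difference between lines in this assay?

Let's follow a cell through. Collagenase lifts it in a clump, still touching its neighbours, and over the next hours that clump rounds up in suspension. For 16 days it experiences serum, SCF, Flt-3 ligand, thrombopoietin and signals from surrounding cells. If it becomes a blood progenitor, it is then pulled loose, washed, kept waiting and placed in methylcellulose. Over 14 more days, its descendants reveal what it could make in that medium. It left the ES state long ago, but the progenitor state at plating is what we want to measure.

Could the lines simply respond differently to this recipe? One might mature faster, so that day 16 catches it after an erythroid wave that another is still passing through. That could plausibly explain much of the gap, and would matter if we claimed an intrinsic lineage preference. But we are reporting output in this assay, and response to the recipe is part of that quantity.

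Could dissociation and waiting selectively kill some progenitors? To turn 40% myeloid into 80%, we would have to lose about five-sixths of the non-myeloid progenitors while sparing the myeloid ones, in the same two lines every time. Ordinary variation in handling is unlikely to do that while keeping three independent runs within five points. The positive control also checks that the medium supports colony growth.

So we report a difference of about 40 percentage points in the myeloid share of colonies, approximately 80% in two lines versus 40% in the other two, or twofold, reproducible within five points across three independent runs. We give each line's mean, range and colony counts, and specify day-16 embryoid bodies under these conditions, scored after 14 days in methylcellulose. We label this as colony composition, since absolute yield would need colonies per cell plated.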